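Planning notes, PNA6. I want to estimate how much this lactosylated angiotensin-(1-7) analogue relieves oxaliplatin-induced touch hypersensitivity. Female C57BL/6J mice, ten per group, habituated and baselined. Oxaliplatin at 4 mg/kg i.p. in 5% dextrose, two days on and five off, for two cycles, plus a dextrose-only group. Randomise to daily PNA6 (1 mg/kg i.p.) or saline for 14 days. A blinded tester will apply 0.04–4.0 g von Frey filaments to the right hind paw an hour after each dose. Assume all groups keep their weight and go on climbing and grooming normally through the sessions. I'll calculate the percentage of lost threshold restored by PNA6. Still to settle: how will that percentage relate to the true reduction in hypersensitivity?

The calculation is 100 × (PNA6 threshold − saline threshold) / (dextrose-only threshold − saline threshold), using group values from the same day. The oxaliplatin-plus-saline group defines the deficit, and the dextrose-only group accounts for changes due to time and repeated testing. Randomisation and blinding cover allocation and scoring bias, and saline injections match the handling before each test.

Von Frey testing depends on a movement, so a drug that caused weakness, sedation or poor coordination could raise thresholds without relieving anything. For that to inflate my estimate, PNA6 would have to impair a simple, brisk paw withdrawal an hour after dosing. But the mice are climbing and grooming normally during those very sessions, and both activities demand more coordination than lifting a paw. A deficit large enough to blunt withdrawal substantially should be visible there. Maintained weight also argues against general illness, and an angiotensin-(1-7) analogue at this dose gives no particular pharmacological reason to expect motor block. Motor impairment is not a credible explanation here, and the plan needs no change on that account.

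With ten mice per group and stepped filament forces, the estimate will have some scatter, so I'll give a confidence interval with the mouse as the unit. Filament forces are roughly logarithmically spaced, so I'll fix the analysis scale beforehand and state it. As an illustration in grams, thresholds of 1.2 for dextrose, 0.3 for saline and 0.9 for PNA6 would mean 67% restored.

The percentage should be a fair estimate of the true reduction in oxaliplatin-induced touch hypersensitivity in these mice one hour after dosing, with no meaningful inflation from motor effects. I can report it as relief of mechanical hypersensitivity, within ordinary sampling error.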